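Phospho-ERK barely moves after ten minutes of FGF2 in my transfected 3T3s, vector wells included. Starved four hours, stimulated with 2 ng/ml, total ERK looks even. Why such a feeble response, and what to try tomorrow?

I'd first suspect too little effective FGF2. Healthy 3T3s should respond to 2 ng/ml, but that dose leaves little margin if the stock has faded or transfection has made the cells less sensitive. FGF2 sticks to plastic and decays in warm medium, so dilute a fresh aliquot in 0.1% BSA just before use.

The other main possibility is a high baseline, which today's blot may already show. If unstimulated lanes have strong phospho-ERK, wash twice and starve overnight in 0.2 to 0.5% serum. Add ligand in a small volume, since a full medium change can activate ERK by itself.

FGF2 also needs surface heparan sulfate to signal well at low doses, and PEI can mask or deplete it, in vector wells too. This is less certain for cationic lipids. If you use either, reduce the amount, change the medium after four to six hours, and wait 48 hours before stimulating, though recovery may still be incomplete.

Tomorrow, run untransfected and vector cells side by side. Give each carrier alone, fresh FGF2 at 2 ng/ml, the same with 1 µg/ml heparin, FGF2 at 20 ng/ml, or 10% serum, all for ten minutes. Add one untransfected well with your old FGF2 at 2 ng/ml. Stop on ice, rinse with cold PBS and lyse immediately with fresh phosphatase inhibitors, or directly in SDS sample buffer.

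If fresh FGF2 works and old doesn't, replace the stock. If only transfected cells respond poorly and heparin rescues them, heparan sulfate availability is the likely problem, and electroporation or a stable line is your fallback. If those cells respond poorly to serum too, suspect transfection stress and cut both DNA and reagent. If serum works but no FGF2 condition does, try another lot and an earlier passage.

Should even serum fail in untransfected cells, check the phospho-antibody and lysis buffer, because even total ERK confirms loading but says nothing about whether the phosphate survived.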